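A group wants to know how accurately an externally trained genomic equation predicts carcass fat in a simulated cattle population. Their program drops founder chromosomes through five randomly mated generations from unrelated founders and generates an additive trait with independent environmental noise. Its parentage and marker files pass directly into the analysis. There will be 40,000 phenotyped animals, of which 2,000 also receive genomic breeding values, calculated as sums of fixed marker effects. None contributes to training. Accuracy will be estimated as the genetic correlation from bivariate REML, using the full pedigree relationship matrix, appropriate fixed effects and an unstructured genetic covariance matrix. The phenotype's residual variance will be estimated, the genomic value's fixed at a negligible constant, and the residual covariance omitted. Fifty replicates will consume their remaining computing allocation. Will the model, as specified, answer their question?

The accuracy sought is the correlation between the genomic value and the true breeding value. A genetic correlation with the phenotype equals that quantity provided the whole genomic value behaves as an additive genetic trait. Fixing its residual variance near zero asserts exactly this, and if the assertion were false, nongenetic variation would be forced into the genetic variance and distort the estimate.

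Is there any step at which such variation could enter? Each genomic value is a fixed weighted sum of allele counts, so it equals the parental average plus a Mendelian sampling term, which is the structure the pedigree matrix describes. Errors in the estimated marker effects make the equation less accurate, but those errors are inherited with the markers and properly belong in its genetic variance. In real cattle, wrong parentage, swapped samples or genotyping mistakes would break this correspondence. Here the simulation's own files enter the analysis directly, and unrelated founders with random mating match the assumed base population.

The omitted residual covariance would matter if an animal's environmental noise had helped to determine its genomic value. Since none of these animals contributes to training and the noise is generated independently, there is no such connection. Realised relationships will scatter around their pedigree expectations because chromosomes are inherited in long segments, but without selection this should mainly add sampling variation, which the replicates will reveal. Having genomic values for only 2,000 animals likewise limits precision, while REML accommodates the missing records and draws on their phenotyped relatives.

A nearly zero residual can slow some REML algorithms, but the pedigree matrix is positive definite, so the model remains well defined. Freeing the two residual parameters would spend scarce computing time estimating quantities known to be zero, one of them on the boundary of its permitted range.

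The constraints follow from how the data are generated, so there are strong grounds for confidence that the model answers the question. The fifty replicates should proceed as specified.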